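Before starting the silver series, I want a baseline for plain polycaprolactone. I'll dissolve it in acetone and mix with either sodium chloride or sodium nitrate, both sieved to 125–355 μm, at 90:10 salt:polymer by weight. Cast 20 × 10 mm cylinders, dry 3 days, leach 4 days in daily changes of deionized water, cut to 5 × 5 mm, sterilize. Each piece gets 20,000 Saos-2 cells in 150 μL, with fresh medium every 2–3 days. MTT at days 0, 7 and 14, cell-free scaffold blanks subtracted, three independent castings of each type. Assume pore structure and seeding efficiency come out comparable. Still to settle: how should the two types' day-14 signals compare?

Once the salt has gone, both scaffolds should be the same polymer. With pore structure and seeding comparable, a difference would require one porogen to leave something behind or alter the surface.

Residual nitrate is the first candidate, since enough of it could stress the cells osmotically. However, 90% salt by weight is roughly 80% by volume, so the grains touch and give water a connected route through the cylinder. Both salts are very soluble, neither binds appreciably to polycaprolactone, and four days of water changes should remove nearly all of them. Cutting may open a few enclosed grains, but suppressing growth would take roughly tens of millimolar extra salt, sustained through several medium changes. That is unlikely. Nor should nitrate oxidize the polymer under these mild, neutral conditions.

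The other consideration is the MTT readout. Porous polymer can retain formazan, and cell-free blanks won't correct for that loss. It would distort this comparison only if one type retained substantially more than the other, which is hard to expect with the same polymer and comparable pores. Extract both thoroughly, and move the scaffolds to fresh wells before the assay so that cells growing on the plastic don't contribute.

I would expect the blank-subtracted day-14 signals to be about the same, with a nitrate-to-chloride ratio near one, within casting-to-casting variation. Both should be above their day-0 values as the Saos-2 cells proliferate, although growth on untreated polycaprolactone may be modest. The plan should give you a sound baseline for the silver series.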